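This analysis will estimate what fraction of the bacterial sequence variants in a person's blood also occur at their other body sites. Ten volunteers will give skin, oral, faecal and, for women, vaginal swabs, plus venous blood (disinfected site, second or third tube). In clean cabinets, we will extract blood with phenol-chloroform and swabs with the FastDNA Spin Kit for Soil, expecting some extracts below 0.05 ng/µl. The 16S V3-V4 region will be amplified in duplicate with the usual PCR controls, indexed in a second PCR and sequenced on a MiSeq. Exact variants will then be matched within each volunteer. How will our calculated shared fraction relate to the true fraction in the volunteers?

The detail that matters is that no blank goes through extraction. Healthy blood contains very little bacterial DNA, and in extracts below 0.05 ng/µl, where blood DNA would be mostly human anyway, contaminants from reagents and tubes can supply most of the 16S reads. PCR controls miss anything introduced during extraction. Clean cabinets do not remove DNA already in reagents, and duplicate PCRs can simply amplify it twice.

This directly affects our fraction. Blood and swabs use different extraction reagents, so contaminants peculiar to the phenol-chloroform method will be counted as blood variants found nowhere else, pulling the fraction down. Contaminants common to both workflows, or carried over from rich faecal samples, will create false matches and push it up. Discarding the first tube reduces skin carryover but addresses neither problem. As an illustration, if 10 of 20 real blood variants are shared, adding 80 unshared contaminants turns 50% into 10%.

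The calculated fraction therefore cannot be read as the true one. Underestimation is plausible, but even the direction is uncertain. We will carry collection-tube and swab blanks through their respective extractions in every batch, sequence them, and compare 16S copy numbers with the samples by qPCR. We will also check whether matches are more frequent within volunteers than between them. Only blood variants clearly above background will count, and if none remain, we will report that the fraction cannot be estimated.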